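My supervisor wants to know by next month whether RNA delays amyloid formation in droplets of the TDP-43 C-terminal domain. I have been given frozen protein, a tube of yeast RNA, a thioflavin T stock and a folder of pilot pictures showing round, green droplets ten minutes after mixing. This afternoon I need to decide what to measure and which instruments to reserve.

Most people would photograph the droplets until they got brighter, but that moment may never come, even in a tube that is making fibrils. Nor can I count the glow in the pilot pictures, which probably reflects viscosity. I could end up claiming that RNA blocks conversion simply because the droplets kept their looks. I don't know how general that behaviour is, so I'll compare pictures with kinetics without letting them veto anything.

I'm reserving the plate reader, then. I'll run sealed wells with and without RNA, using 20 µM dye, one temperature and matched shaking, and collect 440/485 nm readings four times an hour from mixing. RNA can raise the dye's signal, so it goes into its own blank.

For each convincing, blank-corrected rise, I'll calculate (F − Ffresh)/(Fplateau − Ffresh) and note when it hits one half. A consistently later half-time with RNA across independent preparations would mean a delay.

My second reservation is for negative-stain electron microscopy. I want to see unbranched fibrils appear between the fresh and aged grids before I call either rise conversion.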